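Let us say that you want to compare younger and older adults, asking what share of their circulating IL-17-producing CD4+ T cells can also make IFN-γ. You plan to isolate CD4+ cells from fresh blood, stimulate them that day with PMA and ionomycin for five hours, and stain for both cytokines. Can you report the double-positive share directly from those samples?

Yes, you can. Some of you will hesitate at seeing a few hours of stimulation next to those two cytokines, so let us recall where that worry belongs. When human monocyte-derived dendritic cells are primed with curdlan or heat-killed Candida and then used to instruct naive T cells, the length of priming flips the result. Three hours gives you about three quarters co-producers among the IL-17+ cells, and forty-eight gives you about a fifth. The briefly primed cells offer too little active TGF-β.

Now look at what is in our tube. We have T cells straight from blood, and there is no dendritic cell priming step at all. These cells differentiated in the donor. PMA and ionomycin simply bring out the cytokines they are already equipped to make. You have no priming interval to control, and no reason to add a TGF-β rescue.

So do the standard assay. Keep the delay between drawing and processing blood similar in both age groups. Split each sample into a stimulated tube and an unstimulated one, and include brefeldin A so that the cytokines stay inside the cells. After five hours, stain for viability and surface markers, then fix, permeabilize, and stain for IL-17 and IFN-γ. Gate on live single T cells, remembering that PMA lowers surface CD4, and use the unstimulated tube to judge background.

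Then work out two numbers for each person. Divide all IL-17+ cells by the T cells analyzed, and divide the double positives by all IL-17+ cells. Suppose you collected 100,000 cells, with 1,000 making IL-17 and 150 of those also making IFN-γ. You would report 1% and 15%.

Compare those values between your age groups, treating each person as one observation, and report them as the cytokine capacity of freshly isolated blood T cells.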